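An output that needs only part of a system's capacity can stay normal while much of that capacity is missing.

Vascular muscle cells offer an example. An inhibitor of cyclic AMP signalling can reduce protein phosphorylation while a large dose of prostaglandin still has its full effect on calcium. Probably a small pool of kinase does the job. Smaller doses uncover the lost sensitivity.

Hearing provides a similar pattern. The ear's outer hair cells generate faint sounds that are used to judge their health. In some old mice, these emissions remain almost youthful although many of the corresponding cells have died. The reason is unsettled: survivors may suffice, or distant cells may contribute. In both cases, good performance overstates what lies behind it.

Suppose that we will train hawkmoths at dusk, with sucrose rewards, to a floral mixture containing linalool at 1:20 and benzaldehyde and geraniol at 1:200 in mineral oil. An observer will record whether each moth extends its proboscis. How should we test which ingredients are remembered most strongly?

Again, an underlying quantity is to be inferred from a response that may demand little of it. Memory corresponds to kinase activity or surviving cells, and extension to the calcium effect or emission. Concentrated odour might elicit extension from a slight memory, making minor ingredients seem thoroughly learnt. Hair cells can be counted directly, but memories cannot, so we borrow the pharmacologist's remedy of lowering the dose.

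In honeybees, tests at training concentrations can conceal unequal learning. In moths this remains a suspicion, and mineral oil releases odours differently from the hexane used with bees. Pilot every ingredient at 1:2000, tenfold below the weakest training level, followed by 1:200 and 1:20. Check that separate moths can learn and discriminate each at 1:2000. Go lower if all still match the mixture, try an intermediate level if all fail, and rank the ingredients at a common dilution where they separate.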